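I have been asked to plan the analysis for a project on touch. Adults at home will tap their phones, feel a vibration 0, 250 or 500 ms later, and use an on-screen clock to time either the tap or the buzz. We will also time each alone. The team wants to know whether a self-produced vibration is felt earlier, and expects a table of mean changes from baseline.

What else could make the buzz seem early in that table? Someone who gives the tap's time on 4% of 250 ms trials gains a 10 ms shift without feeling anything differently.

With adults timing keypresses and tones online, a model of such wrong-event answers suits roughly one in five best, and can prevail when everyone is fitted together. Our outcome is tactile, so I can't borrow that fraction, but it gives me reason to look.

I need every trial, since trimming could discard the evidence. For each person at the longer gaps, I'll count buzz reports near the tap and those equally far after the buzz. An excess at the tap suggests swaps, while strays in both directions call for a lapse term. If the main peak moves, rare swaps aren't the whole story.

Then I'll compare individual AICs for an unchanged-baseline model, causal-inference binding, and a mixture drawing a fraction p of answers from the other event's distribution. People favoring the mixture might still bind, so I'll prepare the table twice, with them and without them.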